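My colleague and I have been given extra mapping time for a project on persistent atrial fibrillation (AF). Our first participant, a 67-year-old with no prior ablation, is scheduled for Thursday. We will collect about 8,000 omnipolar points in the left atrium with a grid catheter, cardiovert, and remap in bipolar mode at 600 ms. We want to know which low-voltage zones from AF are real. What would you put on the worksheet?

Your worksheet needs a column for pacing at 250 ms. A normal reading at 600 ms leaves the question open, because tissue can cope at 100 beats per minute and falter at 240. Relying on it could make you dismiss a couple of reproducible zones in a typical patient.

1. Finish the 600 ms map first, since rapid stimulation can trigger AF again.
2. Before ablating, build an equally dense 250 ms map with the identical grid, settings and pacing electrodes. Confirm that every stimulus captures, and halt if pressure declines.
3. For each AF zone, enter both paced voltages from points within 3 mm along the surface.
4. Write "fixed" if the slow value is under 0.5 mV, "functional" if only the fast value is, and "unconfirmed" if neither is.
5. Write "indeterminate" if the slow value is normal and fast mapping was impossible. Flag any slower substitute interval for separate analysis.

As a check, AF voltages should agree best with the fast column. Describe fixed and functional zones as reproducible, without assuming they are scar or ablation targets.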